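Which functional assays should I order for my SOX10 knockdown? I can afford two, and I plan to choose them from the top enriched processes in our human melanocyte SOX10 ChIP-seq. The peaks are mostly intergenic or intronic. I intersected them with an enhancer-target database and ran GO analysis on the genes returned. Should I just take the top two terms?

Redo the ranking before spending anything. Your intersection silently removed every peak missing from the database, and those databases have such large gaps that real processes may have vanished too. Keep the database targets for matched distal peaks, using the enhancers' published boundaries, as enlarging them to 1 kb is more likely to hurt than help. Send promoter peaks and all unmatched peaks to the nearest transcription start site. That restored coverage is what lets links outperform distance alone. Retest with a locus-length correction, as in Poly-Enrich, and choose your assays from the new ranking.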